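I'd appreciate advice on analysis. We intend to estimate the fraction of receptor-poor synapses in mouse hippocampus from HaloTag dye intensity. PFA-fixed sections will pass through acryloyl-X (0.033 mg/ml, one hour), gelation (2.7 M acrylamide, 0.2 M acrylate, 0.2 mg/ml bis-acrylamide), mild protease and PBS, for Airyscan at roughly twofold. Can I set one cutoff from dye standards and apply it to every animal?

A fixed cutoff assumes that preparation preserves the quantity being classified, and yours includes a step that fragments it. Pieces lacking an attachment tend to diffuse out, sliding the distribution beneath a threshold that stays where it was. Even mild protease could separate dye-bearing tags from their anchors, making ordinary synapses look receptor-poor. Standards won't reveal that, and there is no established correction factor.

Settle the preparation before the cutoff. Leave out the protease, and don't substitute hot SDS. Lightly anchored brain in your gel can expand intact with just three 1-hour washes in pure water. It levels off near twofold, so replace the PBS too.

This hasn't worked in every lab's gel, so verify on a single section that there are no cracks, that landmarks move evenly apart, and that summed fluorescence above background is preserved. If it passes, process all the animals that way, subtract local background, calibrate against standards imaged with identical settings, and then apply your cutoff.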